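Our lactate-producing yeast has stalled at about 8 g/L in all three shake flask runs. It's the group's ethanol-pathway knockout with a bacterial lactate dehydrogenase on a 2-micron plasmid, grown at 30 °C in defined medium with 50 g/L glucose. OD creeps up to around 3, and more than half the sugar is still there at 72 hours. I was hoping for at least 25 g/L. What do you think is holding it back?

The likeliest limit is the host. If it lacks pyruvate decarboxylase (PDC1, PDC5 and PDC6), it cannot make enough cytosolic acetyl-CoA and tolerates high glucose poorly, which fits your low OD. Preculture on ethanol, add about 5 g/L ethanol to the production medium, and start with 20 g/L glucose, feeding the rest. If it is an ADH knockout instead, suspect acetaldehyde accumulation and skip the ethanol.

Acidification comes a close second. At 8 g/L, lactic acid can take unbuffered medium below pH 3, where the undissociated acid inhibits cells. Add 20 to 30 g/L sterile calcium carbonate, and dissolve it out of samples with dilute acid before reading OD.

Third is weak LDH activity or plasmid loss, leaving too little capacity to reoxidise NADH. Assay an extract and compare counts on selective and nonselective ethanol plates. Some bacterial LDHs need fructose bisphosphate, so integrating the Lactobacillus plantarum or bovine enzyme may help.

Measure the spent medium's pH today, then run four flasks with ethanol, carbonate, both and neither. Measure pyruvate too, as accumulation points to LDH. If none improves, resuspend ethanol-grown cells at OD 10 to 20, or move to a glucose-tolerant host carrying the MTH1 internal deletion. At your present yield, reaching 25 g/L may also take extra glucose.

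If growth stays poor, put PDC1 (or ADH1) back before comparing other LDHs in this host. A rate on glucose still far below the wild-type parent's may mean a background defect that would hide a better enzyme, especially after repeated Cre-loxP editing. In that case, remake the deletions with Cas9 in a healthy parent.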